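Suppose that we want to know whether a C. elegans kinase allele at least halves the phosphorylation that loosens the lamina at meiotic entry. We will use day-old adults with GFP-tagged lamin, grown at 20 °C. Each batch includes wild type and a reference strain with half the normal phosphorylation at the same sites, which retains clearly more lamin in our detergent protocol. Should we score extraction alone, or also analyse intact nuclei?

Solution. A normal result from one harsh treatment would here be used to clear an allele. That is unsafe whenever a fraction of normal activity gives the full response. It is probably why a lamin lacking two phosphorylation sites extracts much like wild type, although unextracted gonads show that it largely lacks the usual meiotic fall in rim-to-interior ratio.

For such masking to mislead us, extraction would have to stay unchanged when phosphorylation is halved. The reference strain establishes that, for these sites and this protocol, it changes clearly. A loss of the size we care about will therefore show.

Score extraction alone. Express meiotic rim intensity as a percentage of mitotic rim intensity in each gonad, and compare the allele with wild type and the reference, treating gonads as replicates.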